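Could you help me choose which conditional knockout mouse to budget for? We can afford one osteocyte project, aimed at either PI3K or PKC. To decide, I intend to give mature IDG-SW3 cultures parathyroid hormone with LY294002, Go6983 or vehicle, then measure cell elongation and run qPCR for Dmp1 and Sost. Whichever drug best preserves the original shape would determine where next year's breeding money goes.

Expect both drugs to block elongation, without that telling you which mouse to make. In these cells, the more selective PI3K inhibitor wortmannin leaves elongation intact, as does the PKC-zeta pseudosubstrate. Your design could commit a year to the wrong target. Make the funding depend on agreement between two chemically unrelated inhibitors, both shown to work for the entire assay.

1. Build the pairs now. For PI3K, you could titrate LY294002 to 25 µM alongside wortmannin to 1 µM, topping up the wortmannin as you go. For PKC, find an unrelated compound with the same isoform coverage as Go6983. The pseudosubstrate is too narrow for this job.

2. Write out the off-targets of all four at those doses and mark any they share.

3. Collect early and late lysates. Measure phospho-Akt for PI3K and substrate phosphorylation for PKC. Wherever the signal survives or rebounds, repair the dosing before reading the images.

4. Compare elongation with vehicle controls, and keep the qPCR as a separate outcome. High doses of L-type calcium channel blockers stop elongation here while the hormone still lowers Dmp1 and Sost, so those genes cannot stand in for shape.

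5. If a pair splits despite sustained suppression, look for an off-target. The L-type channel is one unproven candidate for both of your original drugs. You can probe it with 250 µM nifedipine and, separately, 100 µM diltiazem. Before blaming it, test whether your inhibitor reduces calcium entry and whether channel knockdown prevents elongation. Even two positive answers would allow a kinase upstream of the channel.

Budget for the kinase whose two inhibitors both suppress it and both stop elongation. If both kinases pass, choose on practical grounds such as available mouse lines. If neither passes, hold the breeding money and fund the off-target work first.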